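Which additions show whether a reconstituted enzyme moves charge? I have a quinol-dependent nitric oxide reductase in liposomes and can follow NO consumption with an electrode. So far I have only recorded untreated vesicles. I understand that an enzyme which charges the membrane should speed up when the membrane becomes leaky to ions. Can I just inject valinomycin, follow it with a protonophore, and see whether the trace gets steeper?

The slope you record reflects the opposing gradient, the NO remaining, and anything your additives do to the protein. Sequential injections can change all three.

In particular, valinomycin can inhibit the reductase, and it is still there when the protonophore arrives. A loss of roughly 30% would turn a real doubling into a 1.4-fold rise. Nobody should assume that figure holds for every homologue, so check yours in detergent, where gradients cannot form. At working concentrations, measure f = rate with ionophore / rate with solvent for each compound and the mixture.

Next, run fresh liposomes separately with solvent or with a protonophore whose f is near 1, starting with 10 µM CCCP. Leave valinomycin out. Let the NO run out, then divide the uncoupled slope by the coupled slope at the same concentration, around 5–10 µM. Above about 20 µM, substrate inhibition can selectively depress the uncoupled rate.

A ratio near 2 supports electrogenicity if it persists with another donor system and a cytochrome c-dependent NO reductase shows no stimulation. A ratio near 1 calls for direct measurement of membrane potential.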